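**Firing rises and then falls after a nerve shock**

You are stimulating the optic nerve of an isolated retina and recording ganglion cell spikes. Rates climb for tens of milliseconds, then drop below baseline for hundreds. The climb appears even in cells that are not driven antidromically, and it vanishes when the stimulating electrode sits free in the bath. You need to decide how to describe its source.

**Possible cause:** Nerve stimulation may briefly change the cells' intrinsic excitability. Both of your observations are compatible with this, so neither establishes a network origin.

**Check:** Use cells firing above 1 Hz, so that a drop is visible. Record them before and during gap-junction blockade with 100 µM meclofenamic acid, scoring the climb and the drop separately against baseline. Test 100 µM picrotoxin with 1 µM strychnine in another run.

**Interpretation:**
- If meclofenamic acid removes only the drop, the drug has acted and coupling alone is unlikely to account for the climb. This is the expected outcome.
- If both phases remain, you have no internal evidence of blockade. Check drug delivery.
- If each treatment removes the drop, feedback through coupled inhibitory amacrine cells is supported.
- If you cannot use drugs, call the climb dependent on nerve stimulation and leave the mechanism open.

**Limits:** Support for altered excitability is thin, indirect and confined to salamander. Residual coupling, chemical excitation and efferents have not been ruled out. Coupling's role in natural correlated firing is unaffected.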